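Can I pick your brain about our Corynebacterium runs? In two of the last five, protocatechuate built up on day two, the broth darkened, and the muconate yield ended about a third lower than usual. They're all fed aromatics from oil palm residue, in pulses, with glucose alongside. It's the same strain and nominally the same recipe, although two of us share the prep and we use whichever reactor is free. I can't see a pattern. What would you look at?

I'd look first at oxygen transfer, and whether both bad runs used the same reactor. Ring cleavage to muconate consumes oxygen, and demand is high on day two. A shortfall backs up catechol and protocatechuate, which darken as they oxidize. Catechol is also toxic, so the problem feeds itself.

Line up all five runs by reactor, operator, feed batch and seed age, then overlay dissolved oxygen, stirring, pH and pulse times. Look for oxygen dips after pulses or stirring at its limit. Compare impellers, spargers, exhaust filters and probe calibration too, since a faulty probe can hide the shortage.

Next comes overfeeding, because residue batches vary and equal volumes can overload protocatechuate decarboxylase, a common bottleneck. Assay each feed and dose by aromatic content. Third is glucose running out between pulses, which would show as a sharp oxygen rise. Finally, compare how you each prepare the iron stock, since catechol dioxygenase needs iron, and how much base each feed took per mole of aromatic. Extracting alkaline liquor near pH 2 can carry over other acids, whose neutralization adds cations. Corynebacterium is fairly salt tolerant, so test a matching salt dose before blaming those. If the bad feeds took more base and are mainly 4-hydroxybenzoate, try extracting with ethyl acetate at pH 5.5 and back-extracting into water, checking recovery.

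Run retained samples for catechol and glucose. Catechol accumulating alongside protocatechuate points toward oxygen or iron, while protocatechuate alone points toward the decarboxylase.

Next time, run both suspect and good reactors from one seed, medium and feed. Hold oxygen above 30% and pH near 7, and use smaller pulses, waiting until the intermediates clear. If it recurs, check late isolates for loss of the decarboxylase construct, especially if it's on a plasmid.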